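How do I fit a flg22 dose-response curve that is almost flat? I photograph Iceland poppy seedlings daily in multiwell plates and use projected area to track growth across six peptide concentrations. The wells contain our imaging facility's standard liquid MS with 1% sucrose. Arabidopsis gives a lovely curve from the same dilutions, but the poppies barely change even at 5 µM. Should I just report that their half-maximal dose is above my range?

Rerun the series without sucrose before reporting that. At 1%, sugar can mask flg22 growth inhibition in poppy, and that affects a camera as well as a balance. Arabidopsis responds even on sugar, so its curve only confirms your dilutions. Evidence across poppy species is sparse, so put 0% and 1% sucrose side by side, each with water controls and identical salts and handling. At each dose, calculate 100 × (1 − mean treated area / mean mock area) within that medium. Repeat the experiment, and fit your curve in the medium that gives healthy controls and consistent inhibition.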